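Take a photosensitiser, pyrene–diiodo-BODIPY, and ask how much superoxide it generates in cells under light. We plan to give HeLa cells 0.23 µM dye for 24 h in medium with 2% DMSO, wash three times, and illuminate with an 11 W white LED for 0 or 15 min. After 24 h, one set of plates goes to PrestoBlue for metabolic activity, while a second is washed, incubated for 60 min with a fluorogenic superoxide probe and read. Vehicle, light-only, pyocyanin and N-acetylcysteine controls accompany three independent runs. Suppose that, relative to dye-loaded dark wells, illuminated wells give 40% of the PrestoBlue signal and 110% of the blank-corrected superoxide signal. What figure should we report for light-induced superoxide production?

My first instinct is to correct for cell loss: 110% divided by 40% gives 2.75 times the signal per unit of metabolic activity. But I need to ask what the probe actually witnesses. This kind of assay is built around living cells treated with agents such as pyocyanin, which keep redox cycling while the probe is present. It relies on continuing production and on comparable numbers of intact cells retaining the probe.

A photosensitiser lacks that first property. Its photochemistry stops when the lamp goes off, and cellular superoxide is removed by dismutases in well under a second. Adding probe 24 h later captures none of what was made during illumination. Any signal reflects later processes, such as mitochondrial damage in surviving or dying cells. Pyocyanin could give a perfect positive control without exposing this problem, and protection by N-acetylcysteine would not identify superoxide, especially as diiodo-BODIPYs are efficient singlet oxygen generators.

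Could I at least call 2.75-fold the delayed production per survivor? That requires PrestoBlue to count the cells remaining in the other plate after washing. Yet a 60% fall could mean fewer cells, weaker metabolism or both, and washing removes damaged cells selectively. If all cells remained, the ratio would be 1.1, and if only 40% remained, it would be 2.75. That uncertainty is as large as the apparent effect.

I would therefore report no figure for light-induced superoxide production from this design. I would state that, 24 h after illumination, probe signal per well was 110% and metabolic activity 40% of dark controls. To measure production, I would load the probe before illumination, read immediately afterwards and normalise to cell counts in the same wells. I would include illuminated probe-only and dye-only controls, and confirm specificity with a cell-permeant dismutase mimetic or HPLC detection of 2-hydroxyethidium from dihydroethidium.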